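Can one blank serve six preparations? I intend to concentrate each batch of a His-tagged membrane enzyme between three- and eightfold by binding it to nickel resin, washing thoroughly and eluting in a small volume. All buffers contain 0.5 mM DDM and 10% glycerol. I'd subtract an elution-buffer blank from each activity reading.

**Best answer:** Concentrating by different factors does raise the question of whether an additive follows the protein. With ultrafiltration, micelles can stay or leave in ways that their mass and the cutoff don't predict. Dilute DDM passes a 50 kDa PES concentrator but builds up in a cellulose one, for unknown reasons, so one blank might not fit every batch.

That requires a filter, and your method uses none. The resin holds the protein while washing replaces the liquid around it. Each batch therefore emerges in about 0.5 mM free DDM, whatever its original volume. Use a single elution-buffer blank, at the same dilution as the samples, and analyse all six as planned.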